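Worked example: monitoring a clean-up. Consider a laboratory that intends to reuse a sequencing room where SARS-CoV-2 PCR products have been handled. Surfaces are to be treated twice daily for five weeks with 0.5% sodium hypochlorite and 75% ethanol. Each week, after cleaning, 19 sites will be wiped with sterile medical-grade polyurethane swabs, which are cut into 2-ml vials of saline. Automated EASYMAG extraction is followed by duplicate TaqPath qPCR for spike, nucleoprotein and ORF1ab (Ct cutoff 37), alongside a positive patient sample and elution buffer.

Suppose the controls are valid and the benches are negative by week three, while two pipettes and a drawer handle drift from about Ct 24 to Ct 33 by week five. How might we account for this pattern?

Let's start with what the assay sees. It detects short stretches of nucleic acid, so leftover PCR product spanning its targets will amplify without any virus being present. Hypochlorite destroys that DNA where it makes contact, while ethanol mostly just helps to wipe it away. A flat bench gets thoroughly wetted, but pipettes and handles have seams and recesses, and they were repeatedly touched by contaminated gloves.

Could the swabs themselves carry the sequence, or pick it up when we cut them? Sterile doesn't mean DNA-free, so it's possible, and the elution buffer control wouldn't test that. But the benches are sampled with the same swabs and cutting procedure, and they turn negative. To explain our pattern, contamination would have to favour the same three sites week after week while fading steadily. That is very unlikely.

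Could residual bleach be faking the improvement? It could damage some DNA in the vial, although extraction should remove it before PCR. We sample after the same cleaning each week, so any loss should be broadly similar and is unlikely to produce a progressive nine-cycle shift.

So we are most likely seeing real amplicon contamination, gradually removed from objects that are hard to clean. Nine cycles means roughly a 500-fold fall in recovered target, assuming near doubling per cycle, but Ct 33 is still positive. We should dismantle and decontaminate or replace the pipettes, remove and clean the handle, and confirm that those sites are negative before reusing the room.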